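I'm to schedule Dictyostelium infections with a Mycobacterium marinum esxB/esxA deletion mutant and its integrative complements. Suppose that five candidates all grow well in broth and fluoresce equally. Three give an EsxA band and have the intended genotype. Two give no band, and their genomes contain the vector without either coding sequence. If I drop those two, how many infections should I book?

I'd be discarding strains with no visible protein before testing a function that may need very little. When output levels off early, an invisible remnant can supply much of it. The receptor US28 can signal strongly at levels that a blot misses, probably because a little nearly saturates its pathway. Likewise, a correct esxB/esxA complement can grow about as well as wild type with no EsxA band, so a blank lane alone wouldn't justify dropping one.

But that requires some protein to be made. These two have neither the native genes nor replacements, so there is no remnant to overlook, and they can go.

That leaves three complements, wild type and the mutant. I'll book three independent experiments with all five strains, making fifteen infections, each followed for about 72 hours at 25°C.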